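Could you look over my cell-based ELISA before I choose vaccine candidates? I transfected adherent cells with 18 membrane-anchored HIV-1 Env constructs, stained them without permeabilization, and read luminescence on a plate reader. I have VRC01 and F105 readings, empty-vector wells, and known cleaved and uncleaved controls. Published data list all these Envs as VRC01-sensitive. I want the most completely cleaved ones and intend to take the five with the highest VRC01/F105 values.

Run more plates before choosing. An abundant, well-cleaved Env can barely stain with VRC01 despite being neutralized by it. Shielding of the CD4 binding site can leave both your readings near background, making their ratio uninformative.

1. Measure expression outside that site with both 2G12 and PGT121, since either epitope may be missing.
2. In parallel wells, titrate cleavage-dependent PGT151 and non-neutralizing F105, b6 and 39F.
3. For each antibody separately, calculate (luminescence − empty-vector luminescence) / (marker luminescence − empty-vector marker luminescence). Set cutoffs from your controls using the same marker.
4. Keep constructs with high PGT151 and low non-neutralizing values, whatever VRC01 shows. Drop strong non-neutralizing binders as uncleaned or open candidates only on these normalized values. Expressed constructs binding neither remain unresolved.
5. Compare kept and unresolved constructs with their cleavage-defective mutants, expecting steady expression and increased non-neutralizing binding.

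Evidence for this problem comes from few Envs, so its frequency is unknown. Check your finalists by immunoprecipitating plasma membrane Env with a cleavage-independent antibody. You want gp120 with little gp160 beside an uncleaved control.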